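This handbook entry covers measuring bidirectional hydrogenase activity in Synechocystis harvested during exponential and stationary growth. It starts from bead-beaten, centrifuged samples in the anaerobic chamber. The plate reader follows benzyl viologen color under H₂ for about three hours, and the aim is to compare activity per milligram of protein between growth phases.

1. Desalt the supernatant into anoxic buffer. Chamber handling alone can leave you with a reaction that stops after about half an hour, possibly because small inhibitors remain.
2. Quantify protein afterward, because the column dilutes it.
3. Bring it anoxically to 0.5 mg/mL with 2.5 mM reduced glutathione. Together, these treatments can roughly double peak activity and keep the reaction going beyond two hours. Make the stock fresh, since oxidized glutathione lowers rates.
4. Run untreated and desalted-only portions alongside, because the evidence is limited and gains differ among extracts.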